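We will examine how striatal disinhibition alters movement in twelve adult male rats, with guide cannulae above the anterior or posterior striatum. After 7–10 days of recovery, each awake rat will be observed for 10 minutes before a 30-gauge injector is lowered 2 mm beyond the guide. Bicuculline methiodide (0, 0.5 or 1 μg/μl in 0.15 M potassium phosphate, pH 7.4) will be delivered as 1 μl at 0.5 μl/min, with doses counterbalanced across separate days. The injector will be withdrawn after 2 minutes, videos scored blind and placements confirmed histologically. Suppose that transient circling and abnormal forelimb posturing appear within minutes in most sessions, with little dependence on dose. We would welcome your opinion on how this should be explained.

Bicuculline disinhibits neurons by blocking GABA-A receptors, but this vehicle is also active. At pH 7.4, 0.15 M potassium phosphate contains roughly 270 mM potassium, against about 3 mM in brain extracellular fluid. Even diluted tenfold, it would strongly depolarise nearby neurons and terminals, and could trigger spreading depolarisation. Every injection, including the zero dose, delivers this load.

Potassium is therefore the likeliest explanation for movements that begin quickly, fade and barely depend on dose. Could the needle or fluid volume be responsible instead? A slow 1 μl infusion through a 30-gauge injector usually causes little overt motor disturbance, so these are unlikely to produce circling in most sessions. Saturation of the bicuculline response would not explain movements after vehicle alone.

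The behaviour cannot be attributed to disinhibition, and any real drug effect may be masked. Repeat the dose series in artificial cerebrospinal fluid or saline, keeping the potassium vehicle as a comparison. If potassium is responsible, the new vehicle should produce little movement, allowing bicuculline's own effect to emerge.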